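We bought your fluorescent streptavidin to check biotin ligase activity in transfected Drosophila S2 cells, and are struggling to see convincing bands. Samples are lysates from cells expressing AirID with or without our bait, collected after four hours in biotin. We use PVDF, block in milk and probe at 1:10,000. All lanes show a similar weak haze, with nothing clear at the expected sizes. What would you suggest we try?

My best bet is the milk. It contains biotin, which ties up the streptavidin and can leave just this sort of weak, featureless signal. Run a fresh blot, block for an hour in 3% BSA in TBS, and probe for an hour in the dark at 1:5,000 in fresh BSA/TBS with 0.1% Tween. Wash four times for five minutes, then rinse in plain TBS.

Include untransfected cells and a lane with 10 to 50 ng of biotinylated BSA, loading 20 to 30 µg of each lysate. Even untransfected S2 cells should show endogenous biotinylated carboxylases, notably around 130 kDa, so their absence points to the blot rather than AirID.

If changing the blocker isn't enough, work through these:

1. If the haze extends outside the lanes, suspect the membrane. Standard PVDF autofluoresces, especially in the visible channels, so scan an unprobed, wetted scrap and switch to low-fluorescence PVDF or nitrocellulose if it glows.

2. If even the biotinylated BSA is missing, check transfer with a total protein stain and confirm that the imager channel matches the dye. Spotting biotinylated BSA straight onto membrane and probing it tests the streptavidin independently of transfer.

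3. If the endogenous bands appear but nothing else does, blot for your construct's tag. Expression may be low, and a metallothionein promoter needs induction, typically with 500 µM copper sulfate for about a day.

4. If expression is good, extend the labelling. AirID is slower than TurboID, and four hours at 25 °C may be too short. Compare 4 and 24 hours in 50 µM biotin, washing the cells in PBS before lysis.

Judge activity by extra bands or a smear relative to untransfected cells. Unfused AirID labels itself poorly if at all, so it may give no band at its own size (about 35 kDa plus tags) even when active, whereas the bait fusion can become labelled. If the signal is real but weak, enrich 0.5 mg of lysate on streptavidin beads before blotting, or use streptavidin-HRP with ECL.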